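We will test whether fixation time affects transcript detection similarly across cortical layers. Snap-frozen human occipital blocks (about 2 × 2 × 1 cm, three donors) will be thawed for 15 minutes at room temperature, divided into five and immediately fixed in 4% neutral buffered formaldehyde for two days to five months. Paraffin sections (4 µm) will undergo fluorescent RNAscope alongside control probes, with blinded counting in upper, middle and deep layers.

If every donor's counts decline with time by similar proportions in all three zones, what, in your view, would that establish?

On its face, the result would show that longer formaldehyde fixation reduces RNAscope detection, and that the proportional loss is similar in upper, middle and deep cortex. Each donor supplies a whole time course, so differences in starting RNA quality cannot explain the trend, and blinding protects the counts.

One might wonder whether freezing and thawing have made this tissue a poor stand-in for conventionally fixed brain. Ice crystals can disturb fine structure, and some RNA may degrade during the thaw. To account for the result, though, that damage would have to vary with fixation time or erase the distinction between the zones. All five pieces share the same freeze and the same 15-minute thaw before their treatments diverge, so any initial loss is built into the two-day baseline. Cortical layering is far coarser than the damage from snap-freezing and remains recognisable. Pieces a few millimetres thick are also penetrated by fixative well within two days, and the subsequent months of crosslinking and RNA modification involve the same chemistry whether or not the tissue was frozen.

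The plain interpretation stands. For these probes and donors, within the precision of the counts, prolonged fixation lowers detection without favouring any of the three zones. Relative laminar patterns are therefore preserved while the signal remains countable, whereas absolute counts should be compared only between samples with matched fixation times.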